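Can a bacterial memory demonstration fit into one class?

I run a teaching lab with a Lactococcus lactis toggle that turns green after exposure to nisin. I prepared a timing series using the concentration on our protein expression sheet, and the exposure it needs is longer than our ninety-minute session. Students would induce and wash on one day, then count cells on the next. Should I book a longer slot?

Try changing the dose before the timetable. Your sheet's concentration was chosen for continuous expression and may be much too low for quick switching. A fivefold increase can bring some toggles from hours down to around half an hour, although that rests on sparse E. coli evidence and needs checking with nisin.

Set up 1, 2.5, 5 and 10 times your present amount. Sample each at 15, 30 and 60 minutes and at your known working time. Nisin is antimicrobial, so compare growth with an untreated tube, as toxicity may limit you early.

Wash twice, grow for several doublings without nisin, and count cells brighter than the uninduced background. A strain lacking the feedback repressor should lose its signal after the same treatment, or you may be seeing carryover.

Choose the briefest harmless combination that gives students enough green cells, and verify that they are still visible the next day. Put the dose, exposure, expected fraction and time since washing on the handout. Book the longer slot if no tolerated dose is fast enough.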